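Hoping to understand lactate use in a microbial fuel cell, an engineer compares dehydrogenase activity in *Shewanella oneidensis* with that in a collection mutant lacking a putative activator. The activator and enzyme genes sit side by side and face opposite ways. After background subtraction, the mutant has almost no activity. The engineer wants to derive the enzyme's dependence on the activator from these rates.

Map the deletion from its construction primers, and rebuild it inside the activator's coding sequence if it reaches the enzyme gene or its control region. To see why, let f be true dependence and s the fraction of enzyme output surviving any damage to neighboring DNA. The corrected mutant-to-parent ratio is s(1 − f), so apparent dependence is 1 − s(1 − f). If the deletion removes the enzyme gene's start, s is zero and dependence appears complete whatever f is. Sparing the target and its control region makes s equal one, which recovers f.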